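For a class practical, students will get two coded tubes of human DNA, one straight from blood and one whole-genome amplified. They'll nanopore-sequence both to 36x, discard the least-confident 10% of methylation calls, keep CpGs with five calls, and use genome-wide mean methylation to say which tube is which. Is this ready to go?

Best answer: A quality cutoff followed by a minimum count can skew an average, because cases that always score poorly vanish as a group. Here it can remove about 10% of CpG-island sites even at 36x, apparently mostly unmethylated ones. Anyone measuring island methylation would need to count those losses by context.

Your blood sample may well be affected too. To change your answer, though, the bias would have to reverse the order of the tubes. Amplification doesn't copy methylation, so one will read near zero, while most CpGs in blood are methylated. Losing a small share of sites cannot close that gap.

Run it as written. Keep the usual filter and five-call minimum, average the reported sites in each sample, and have the students identify the tube with the lower mean as the amplified one.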